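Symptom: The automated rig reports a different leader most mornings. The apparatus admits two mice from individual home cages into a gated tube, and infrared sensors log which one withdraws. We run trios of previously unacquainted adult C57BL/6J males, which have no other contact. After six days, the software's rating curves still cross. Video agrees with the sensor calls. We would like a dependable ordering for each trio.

Likely cause: The animals may have no settled relationships to measure. An automated tube offers as little territorial interaction as a manual one, and smoothing the curves would only conceal the reversals.

Remedy: Pause the rig and retain single housing. Confirm that trio members are within two weeks of age and about two grams. Under dim red light, place each male in each opponent's home cage for 30 to 60 minutes, for six encounters per trio.

Total the time each spends escaping, avoiding, curling up or fending upright. Calculate own time/(own time + opponent's time). Expect the relatively defensive mouse to finish lower. Neither attack counts nor weight in matched animals is a useful substitute.

Restart the rig for a week or longer, programming two round robins a day with the second in reverse order.

Verification: Count each pair's consecutive repeat wins, capping at three and resetting to zero on reversal. Compare these with simulated random contests, and require four round robins without rank changes. Support comes from one laboratory and findings elsewhere are mixed, so confirm the improvement on your apparatus.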